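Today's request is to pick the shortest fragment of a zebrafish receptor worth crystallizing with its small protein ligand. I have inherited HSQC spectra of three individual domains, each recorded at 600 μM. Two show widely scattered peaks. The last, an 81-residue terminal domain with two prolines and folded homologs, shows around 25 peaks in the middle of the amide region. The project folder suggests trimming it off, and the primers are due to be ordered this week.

Trimming assumes that this domain is disordered and dispensable, and I know neither yet. I should see 78 backbone peaks. If folded copies are sticking together at 600 μM, their cores would be too broad to detect, and I could end up deleting part of the ligand site because only the mobile residues showed.

I'll hold the primers and rerun an aliquot at roughly 20 μM with far more scans. Then I'll work up to about 10 mM CHAPS in that aliquot, without changing pH or temperature, counting weak outlying peaks as I go. There is too little evidence to say how often this works, so I'll check particle size by gel filtration too. Returning dispersion would argue for a fold, whereas nearly 78 sharp, clustered peaks would favor disorder.

I can't clear the deletion on a failure to bind in CHAPS. I'll observe ¹⁵N-labeled ligand in detergent-free buffer, add slightly more than one equivalent of unlabeled domain, and look for fading or moving peaks against a nonbinding control. Comparing the affinities of the two-domain and three-domain fragments will then decide the boundary.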